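When you correct by a reference, you also import whatever that reference is doing. Yeast geneticists score DNA repair by dividing colonies from a cut vector by colonies from an intact circle. In cells short of nuclear Pif1 helicase, circles with telomere repeats can fail, probably through poor establishment or maintenance. A shrunken denominator could disguise a repair defect.

Bat ecologists score torpor against skin temperature just before evening flight, assuming the animal is then warm. At cool sites it may not be, so the threshold drops and torpor disappears from the record. In each case, a wayward reference conceals something real.

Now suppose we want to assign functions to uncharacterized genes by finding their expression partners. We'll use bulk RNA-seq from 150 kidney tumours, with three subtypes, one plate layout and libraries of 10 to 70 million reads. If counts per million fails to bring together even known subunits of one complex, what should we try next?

We have again trusted a reference to mean the same thing everywhere. Our circle, our preflight temperature, is library size. If one subunit's counts outrun it and another's lag, scaling leaves opposing trends that mask their relationship. Matching trends could meanwhile suggest false functions. In yeast and bats you can choose a better reference, but switching to TMM still gives just one factor per sample.

Many genes simply aren't proportional to library size, however tidy the PCA. So next, correlate each normalized gene with log library size. If well over 5% of Spearman coefficients exceed ±0.16, correct gene-wise. Try RUV-III, contrasting averages of the three largest and three smallest libraries within each subtype and plate holding at least 12 samples. Remove the fewest factors that flatten the trends while preserving subtypes, then search again.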